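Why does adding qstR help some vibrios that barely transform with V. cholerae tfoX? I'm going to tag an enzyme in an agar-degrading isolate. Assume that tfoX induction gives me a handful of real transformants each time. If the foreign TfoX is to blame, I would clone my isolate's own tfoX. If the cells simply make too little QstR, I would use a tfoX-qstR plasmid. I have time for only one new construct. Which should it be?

Nobody has shown which explanation is right. What is known is that QstR is needed together with TfoX and can be the limiting factor. A strain might naturally produce too little of it, or a foreign TfoX might switch on qstR poorly.

You can choose without settling that. Swapping in the native tfoX is a bet on the second possibility. Driving qstR from an inducible promoter supplies it under either one, so make the tfoX-qstR construct. Leave tfoX in, since qstR by itself yields very few transformants.

The improvement can exceed two orders of magnitude, though your agar degrader will need its own measurement. Build that into the first tagging attempt. Grow independent cultures with the old and new plasmids, try 100 μM IPTG, and give both the same donor DNA. Run a no-DNA control and a strain that transforms well, then calculate resistant colonies per viable cell. If the two-gene plasmid comes out far ahead, use it for the rest of your tagging.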